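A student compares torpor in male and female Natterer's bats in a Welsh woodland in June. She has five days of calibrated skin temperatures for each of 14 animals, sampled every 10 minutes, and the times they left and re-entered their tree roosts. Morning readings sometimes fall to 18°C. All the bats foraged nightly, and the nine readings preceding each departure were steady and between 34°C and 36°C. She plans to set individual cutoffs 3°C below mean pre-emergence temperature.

Question 1. The usual approach treats pre-emergence temperature as normal, but it can undercount torpor. When does this happen?

Answer. It happens when heavy torpor users leave the roost without having registered warm skin. The cutoff is then set so low that cold hours escape detection. An upper percentile of all readings, confirmed to be warm, is an alternative for such animals.

Question 2. Does this student need to change her plan?

Answer. She does not. Every departure followed about an hour and a half at 34–36°C, so both sexes supply dependable warm references. The cold mornings never enter that calculation.

Question 3. How should she obtain her daily values?

Answer. She subtracts 3°C from each bat's pre-emergence mean, so 35.4°C gives 32.4°C. She totals all runs of two or more lower readings between final re-entry and next departure, excluding days missing over 60 minutes. She then compares the sexes, allowing for repeated days per bat. Because the margin is a convention, she also compares daily minima, which are independent of it.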